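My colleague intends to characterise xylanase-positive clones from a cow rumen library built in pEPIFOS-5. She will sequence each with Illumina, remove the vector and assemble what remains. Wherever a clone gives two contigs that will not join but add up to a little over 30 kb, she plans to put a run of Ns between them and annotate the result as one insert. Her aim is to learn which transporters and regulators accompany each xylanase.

The step to change is the joining with Ns. In this kind of library, two unjoinable contigs can be two separate inserts on one circle, divided by two full vector backbones. Their total can look perfectly normal, so her size check offers no protection. She could pair a xylanase with a transporter from another organism.

She should sequence each such clone with long reads and assemble the full circle without removing vector. The evidence to look for is reads that leave one insert, cross an entire backbone and enter the other. She should confirm the assembly with an enzyme that cuts the inserts but spares the vector, since cuts within vector can make a double circle look like two separate fosmids.

Where vector divides the contigs, each needs its own annotation and taxonomy, and subcloning will locate the activity. Where reads or a sequenced PCR product join them with no vector between, her original reading stands. I recommend approving the plan with these changes and listing linkage as unknown for every unresolved clone.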